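**Reovirus genomes from tissue**

An electrophysiologist might assume that adult depth landmarks, shrunk a little, will suit a young rat's cortex. Yet slow waves reverse polarity deeper in pups, whose weak middle-layer currents leave a deep source in charge. Shrinking the adult map only increases the error.

A chemist timing strand displacement by all-DNA rules will read too early if the duplex contains peptide nucleic acid. The reaction runs roughly tenfold slower or more, probably owing to stronger pairs and a warmth-weakened foothold. In both cases, a number inherits the makeup of its original subjects.

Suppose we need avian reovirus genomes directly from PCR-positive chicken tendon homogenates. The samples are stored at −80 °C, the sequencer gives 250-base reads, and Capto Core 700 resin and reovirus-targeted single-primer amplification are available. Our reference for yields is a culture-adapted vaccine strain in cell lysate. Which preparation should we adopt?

That reference corresponds to the adult cortex or the all-DNA reaction. Tendon probably contains much less virus relative to host material, so copying whatever suffices for the vaccine could waste irreplaceable samples on chicken reads.

Even cultured field isolates typically reach only 1–5% viral reads with resin and amplification, a weakness the vaccine can conceal. Host rRNA depletion usually raises them above 50%. Treat it as a core step, while recognising that its benefit in tissue is untested.

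1. Give clarified homogenate two rounds of resin, and extract RNA from the unbound fraction.
2. Set aside some untreated RNA from three samples.
3. Hybridize the rest with probes for chicken 18S, 28S and mitochondrial RNAs. Use RNase H, then DNase I, then beads.
4. Reverse transcribe, amplify and sequence the three pairs.
5. Confirm that depletion raises the viral share and covers all ten segments before committing the other samples.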